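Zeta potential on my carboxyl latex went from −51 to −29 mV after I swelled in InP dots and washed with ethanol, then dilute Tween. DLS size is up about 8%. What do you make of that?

Most likely you are seeing adsorbed Tween, dots on the surface, or both. A nonionic layer moves the shear plane outward, reducing the magnitude of the zeta potential without removing any carboxyls. It also adds several nanometres to the diameter, which could explain 8% on a 100 nm latex. On much larger beads, residual swelling solvent or a few doublets from the ethanol wash would explain the size better.

Oleate-capped dots can collect at the surface, probably binding and blocking its carboxyls, though yours may behave differently. Ethanol may also have stripped anionic surfactant from the original latex, which would lower the charge. Neither number is alarming for stability if the polydispersity is still low and the suspension stays smooth.

The quickest check is to measure the original latex with Tween alone, alongside a sample taken through the whole process without dots. If Tween alone gives about −29 mV, that can explain the shift. If only the processed blank does, blame the solvents, and if neither does, suspect surface dots, which TEM can help confirm. Measure everything at the same pH and ionic strength, such as 1 mM KCl near pH 7, since a change of medium alone could cause this shift.

If you plan to couple to these, wash two or three times in Tween-free buffer and compare loaded and unloaded capacity, whatever the zeta shows. Titration can hide a loss because it may count oleate too. Instead, couple a cleavable amine such as N-APPA, wash, release with TCEP and read the supernatant at 343 nm. Then try a small batch. Check the size in your activation buffer first, as marginal stability tends to show there.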